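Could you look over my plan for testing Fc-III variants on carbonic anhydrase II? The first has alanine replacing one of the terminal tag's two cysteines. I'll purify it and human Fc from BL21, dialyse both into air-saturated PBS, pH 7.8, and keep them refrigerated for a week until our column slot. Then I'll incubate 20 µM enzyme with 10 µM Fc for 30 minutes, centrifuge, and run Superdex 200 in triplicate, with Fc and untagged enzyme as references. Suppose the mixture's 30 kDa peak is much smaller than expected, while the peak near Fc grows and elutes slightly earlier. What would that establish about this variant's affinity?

The two cysteines in Fc-III normally form a disulfide that holds the peptide in its binding hairpin. Replacing one should greatly weaken binding, but it also leaves an unpaired thiol on an exposed tail. A week in air-saturated PBS at pH 7.8, without reductant, gives that thiol ample opportunity to join the tag on another enzyme molecule. Refrigeration slows this oxidation without preventing it, and trace metals accelerate it.

The product would be an enzyme dimer of about 60 kDa. Fc is itself a dimer of roughly 50 kDa, and Superdex 200 would resolve the two poorly. You would see the 30 kDa peak shrink and the peak near Fc grow and move slightly earlier, with no binding at all. A substantial fraction would need to dimerise, but that is quite plausible after this storage. Centrifugation will not remove a soluble dimer, and untagged enzyme cannot reveal it because it lacks the tag's cysteine.

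Real complexes would be about 80 or 110 kDa, with one or two enzymes per Fc, and should shift more clearly. Fast dissociation could blur that shift, but depleting much of the monomer throughout a column run would require fairly tight binding, which is unlikely without the hairpin's disulfide.

The trace would therefore establish nothing about affinity, and its likeliest explanation is a disulfide-linked enzyme dimer eluting with free Fc. Run the identically stored variant alone, and compare nonreducing and reducing SDS-PAGE. A 60 kDa species that appears without Fc and collapses to 30 kDa on reduction would confirm this. Then test freshly isolated monomer with its thiol capped, or a variant with both cysteines replaced, alongside intact Fc-III. Avoid adding reductant to the binding mixture, since it would also open the positive control's disulfide. For an affinity value, titrate the verified monomer by SPR or ITC.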